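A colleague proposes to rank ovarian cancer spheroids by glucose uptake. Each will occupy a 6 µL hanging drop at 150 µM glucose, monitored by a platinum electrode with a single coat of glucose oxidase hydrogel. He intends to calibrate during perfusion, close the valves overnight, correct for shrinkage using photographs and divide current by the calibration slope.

The last step will understate uptake. Under these conditions, hydrogen peroxide released by the sensor accumulates, and even an empty drop gains about half again in current after the shrinkage correction.

He should add spheroid-free drops, place a coated electrode lacking enzyme in each drop, and recalibrate afterward. Where these controls show sizeable interference, the analysis to attempt first gives peroxide its own term.

From the photographs, fit V(t) = V0 − E·t. Subtract background and fit I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t), which presumes thorough mixing, linear sensing and first-order uptake. Pending confirmation, read the larger rate as glucose loss, k, and the smaller as peroxide clearance. Reject fits with complex rates. For a coating that captures half its peroxide, the tissue constant is kS ≈ k − S/(F·V0), with slope S and Faraday's constant F. Uptake is kS times the remaining glucose, C0·V0·exp(−k·t).

The plan should proceed once it includes these controls and an independent glucose assay of spheroid drops at several times, with the assay setting the ranking in any conflict.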